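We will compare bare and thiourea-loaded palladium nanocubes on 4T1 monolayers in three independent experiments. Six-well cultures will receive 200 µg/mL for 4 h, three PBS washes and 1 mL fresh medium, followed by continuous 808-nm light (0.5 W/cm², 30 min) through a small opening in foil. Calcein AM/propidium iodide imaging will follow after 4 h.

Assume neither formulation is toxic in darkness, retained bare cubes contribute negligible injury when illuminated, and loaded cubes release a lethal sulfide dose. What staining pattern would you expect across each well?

After three washes, I expect the remaining palladium to be mostly on or inside cells. The foil then restricts release to cells under the opening, so I need to ask whether anything else kills there and whether the sulfide kills elsewhere.

Could the light itself do it? The dose is 900 J/cm², but cells and a millimetre of medium absorb very little at 808 nm, and foil mostly reflects it. More decisively, the bare-cube wells receive the same light, washes and half hour under shallow medium. With negligible injury from illuminated bare cubes, light and heating are poor explanations for a dead patch.

The medium also carries sulfide, which crosses membranes and is not confined by foil. I roughly estimate a few millimetres of diffusion during illumination, so neighbouring cells will be exposed. However, 1 mL in a six-well dish is only about 1 mm deep, so H2S escapes readily to the air, while cells also oxidise it. The source is just the retained particles in a small area. If the opening covers a few percent of the well, spreading dilutes the sulfide tens of times, on top of the much larger dilution from the cell layer into the medium. Killing the whole well would therefore need an enormous excess over the locally lethal dose, although injury just beyond the edge is plausible.

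Finally, rinsing during staining could remove dead cells. Four hours should allow many lethally injured cells to admit propidium iodide, but some may detach, so I would stain gently and check any gap in bright field.

I expect loaded-cube wells to show a red, calcein-poor patch at the opening, probably with a narrow mixed margin, surrounded by green living monolayer. Bare-cube wells should be green inside and outside the illuminated area, as should both formulations kept dark.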